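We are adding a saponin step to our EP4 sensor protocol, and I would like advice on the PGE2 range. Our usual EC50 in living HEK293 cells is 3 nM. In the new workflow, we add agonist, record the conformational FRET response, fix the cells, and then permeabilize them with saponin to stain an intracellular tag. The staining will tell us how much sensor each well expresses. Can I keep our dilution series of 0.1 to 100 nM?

Yes, keep it. What decides this is the state of the cells while you record the response, and yours are still intact then.

The range would need rethinking if you opened the cells before applying PGE2. Prostanoid receptors often bind ligands more weakly after disruption, even when read by a conformation sensor in unchanged buffer. You would then allow for an EC50 five to ten times higher after saponin, or 10 to 30 times higher in membranes. That effect is not seen consistently across laboratories, so check it against intact wells if you ever record from opened cells.

Your saponin arrives after the measurement is finished and cannot alter it. Use 0.1, 0.3, 1, 3, 10, 30 and 100 nM, plus a vehicle control. Subtract the vehicle response, confirm that the curve levels off, and fit it in your normal way. You can compare the result directly with your earlier 3 nM value, and then use the staining to flag wells with unusual expression.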